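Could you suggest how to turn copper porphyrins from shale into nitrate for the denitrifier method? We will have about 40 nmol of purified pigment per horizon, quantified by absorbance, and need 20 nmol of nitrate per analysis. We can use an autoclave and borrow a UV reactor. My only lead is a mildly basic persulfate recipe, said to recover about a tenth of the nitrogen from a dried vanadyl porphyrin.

Sample size is what people generally fear with shale pigments, but each horizon holds 160 nmol N, enough in principle for eight analyses.

Be careful about letting one recipe's performance define what a whole class of oxidation can do. A reagent can give out for reasons of its own, while the sample takes the blame. Accept that tenth as inevitable, and you would expect only 16 nmol per horizon, and perhaps pool layers that you could have resolved.

Dried vanadyl octaethylporphine is converted almost entirely, with no irradiation, when 0.05 M persulfate is made up in 0.5 M NaOH. Persulfate consumes base as it breaks down, which is probably why milder versions do badly. Whether copper complexes from rock respond equally well is unknown, so do borrow the reactor.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL. Take 5 nmol splits from representative horizons, and irradiate half for six hours in dichloromethane. Dry them all in combusted vials, add 1 mL of reagent, and autoclave tightly capped for 55 minutes at 120°C, with blanks for each treatment. Continue irradiating your samples until the untreated splits match in both yield and δ15N.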